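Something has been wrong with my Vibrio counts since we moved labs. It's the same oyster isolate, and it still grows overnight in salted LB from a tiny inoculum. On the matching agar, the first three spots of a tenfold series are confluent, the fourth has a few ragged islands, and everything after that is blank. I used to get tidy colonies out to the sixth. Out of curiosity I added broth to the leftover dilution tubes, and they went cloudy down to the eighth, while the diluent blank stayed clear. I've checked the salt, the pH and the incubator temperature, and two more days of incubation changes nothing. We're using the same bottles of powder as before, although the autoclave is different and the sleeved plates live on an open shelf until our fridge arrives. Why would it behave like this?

Your plates have probably accumulated peroxide. Crowded Vibrio cells detoxify it together, but isolated ones die, and your cloudy tubes show the dilutions contained live cells.

- Light on the open shelf is the likeliest source. Pour fresh plates and store them wrapped in foil.
- The new autoclave may be overheating the medium. Use 15 minutes at 121 °C and unload promptly.

Spot one series onto shelf plates, fresh plates kept dark, and shelf plates spread with about 1,000 units of catalase. Rescue by catalase confirms peroxide. If fresh plates work, blame storage, and if they also fail, try another autoclave.

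As a fallback, add filter-sterilised sodium pyruvate to 0.1% before pouring. Repeat any counts made since the move, as they are probably underestimates.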